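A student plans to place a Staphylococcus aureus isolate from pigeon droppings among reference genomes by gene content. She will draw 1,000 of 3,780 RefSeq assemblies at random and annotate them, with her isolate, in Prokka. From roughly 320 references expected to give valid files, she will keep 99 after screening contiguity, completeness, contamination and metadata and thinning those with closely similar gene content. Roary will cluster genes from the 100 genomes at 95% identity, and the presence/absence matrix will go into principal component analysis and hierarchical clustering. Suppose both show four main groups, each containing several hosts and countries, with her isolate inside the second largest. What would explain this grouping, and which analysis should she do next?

The four groups most likely reflect major clonal lineages of S. aureus, each comprising one or more clonal complexes. She should next assign multilocus sequence types and build a recombination-aware phylogeny from Roary's core gene alignment, then map the four groups onto it.

S. aureus is largely clonal. Each lineage inherits a characteristic set of genomic islands and surface protein genes, and restriction-modification systems limit exchange between lineages. Gene content therefore tends to follow ancestry, and lineages that have spread widely will contain several hosts and countries.

RefSeq holds many near-identical clinical genomes, so could a group simply be one heavily sequenced strain? That would require many copies to survive into the final 99, and her thinning step removes exactly that redundancy. The groups can reasonably be read as real population structure.

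If they match branches of the core tree, the lineage explanation is supported. The tree will also identify the closest references to her pigeon isolate within the second largest group, and its sequence type should indicate its clonal complex.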